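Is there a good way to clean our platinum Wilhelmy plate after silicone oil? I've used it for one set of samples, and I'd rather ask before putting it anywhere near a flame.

Yes, wash the oil off with solvent first and flame it only afterwards. You were right to wait, because silicone burns to silica, which stays on the platinum and can change how it wets. One set of samples should come off without trouble.

1. Hold the plate by its stem and drain the oil by touching the bottom edge to lint-free tissue. Avoid wiping, as the plate bends easily.
2. In a fume hood, soak it for about 10 minutes in enough toluene or heptane to cover it, using a glass beaker. Swirl gently and repeat twice in fresh solvent, including any oily part of the stem. For very viscous oil, extend the soaks to 30 minutes or leave it covered overnight. Alcohol or acetone alone won't remove it reliably.
3. Rinse with acetone or isopropanol, then ultrapure water, and let it dry.
4. Well away from the solvents, heat it to a red-orange glow for a few seconds in a clean blue flame. Avoid a sooty yellow flame or white heat, and let it cool before use.
5. Measure fresh ultrapure water in a vessel that has never held silicone. You should get about 72.8 mN/m at 20 °C or 72.0 at 25 °C, steady over several minutes, with the plate wetting evenly.

A low or falling reading usually means oil remains on the plate or has reached the vessel, so change the water and vessel and repeat the solvent washes. If it stays low, soak the plate in warm 2% alkaline labware cleaner, such as Hellmanex, for half an hour and rinse thoroughly. After that, check that it hangs flat and square, and check the balance calibration.

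If you'll measure silicones regularly, keep a separate plate and glassware for them, since traces easily spoil aqueous measurements. Disposable paper plates are a cheap alternative if your instrument accepts them.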